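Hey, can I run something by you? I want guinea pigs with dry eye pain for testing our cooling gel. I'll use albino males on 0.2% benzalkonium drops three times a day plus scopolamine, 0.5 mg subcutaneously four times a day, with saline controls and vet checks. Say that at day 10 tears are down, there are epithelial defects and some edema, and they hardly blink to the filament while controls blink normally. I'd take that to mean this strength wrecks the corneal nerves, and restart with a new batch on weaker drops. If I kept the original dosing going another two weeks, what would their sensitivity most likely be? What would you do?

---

A missing blink tells me that the filament isn't triggering the reflex on day 10, which is less than showing that the nerves are permanently destroyed. Benzalkonium at this strength is certainly neurotoxic, so terminal loss is plausible. Scopolamine could alter responsiveness, and saline controls don't exclude that, but near absence of a corneal reflex in an otherwise alert animal would be a surprising drug effect. The controls do make a faulty filament or poor technique unlikely.

The defects and edema seem more informative. I would be testing during acute chemical injury, when superficial endings are lost or functionally suppressed and swollen tissue may transmit touch differently. The deeper axons and their cell bodies can survive that. Such an eye could even hurt while ignoring a filament, because spontaneous activity and cold responses need not follow mechanical sensitivity.

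What happens next depends on whether repair gains ground. Continued benzalkonium could keep the cornea numb, particularly if the defects deepen. But corneal endings regenerate, and surviving or sprouting fibers in a dry, inflamed surface tend to become hyperexcitable. Early numbness could therefore precede the very pain state I want. Restarting on weaker drops would discard that possibility on the strength of one time point, with no assurance of producing pain.

Provided the surface injury stabilizes, my best guess is that sensitivity would return over the next two weeks and could overshoot into hypersensitivity. I hold that with low confidence, since dosing continues and persistent numbness is a real alternative.

I would keep this cohort on the original regimen through about day 24 before ordering another. I would repeat filament thresholds before the morning doses, alongside eye closure and wiping scores, and test the gel only once pain behavior emerges. I would also agree on stopping criteria with the vet now, covering enlarging defects, stromal ulceration or worsening edema, because a numb eye can deteriorate quietly.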